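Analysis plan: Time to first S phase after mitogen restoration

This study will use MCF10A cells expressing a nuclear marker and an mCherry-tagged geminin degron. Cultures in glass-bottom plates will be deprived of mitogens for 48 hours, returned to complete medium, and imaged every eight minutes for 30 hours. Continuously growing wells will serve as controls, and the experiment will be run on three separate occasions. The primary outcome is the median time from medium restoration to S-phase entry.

Entry time will be calculated as t0 + d − restoration time, where t0 is reporter onset and d is the lag to detectable DNA synthesis. Onset alone is adequate for cycling cells, but would place the first S phase after starvation about an hour too soon.

We will obtain every t0 by fitting F(t) = a + b·t + c·max(0, t − t0) near the beginning of the sustained increase. In each run, a companion plate containing both conditions will be filmed, pulsed with EdU for 12 minutes during the wave of entry, and fixed immediately. Cells will be matched to traces and assigned to 25-minute bins of time since onset, with a target of over 50 per bin. For each condition, d will be the time from which median EdU stays above the reporter-low G1 median.

We will check agreement between runs, confirm a near-zero control lag, and examine log-scaled single-cell EdU for early starters. If calibration fails, we will assume one hour for the first post-starvation cycle only, declaring it a provisional value with limited support. Corrected times will be presented as population estimates, and uncorrected times as APC/C-Cdh1 inactivation.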